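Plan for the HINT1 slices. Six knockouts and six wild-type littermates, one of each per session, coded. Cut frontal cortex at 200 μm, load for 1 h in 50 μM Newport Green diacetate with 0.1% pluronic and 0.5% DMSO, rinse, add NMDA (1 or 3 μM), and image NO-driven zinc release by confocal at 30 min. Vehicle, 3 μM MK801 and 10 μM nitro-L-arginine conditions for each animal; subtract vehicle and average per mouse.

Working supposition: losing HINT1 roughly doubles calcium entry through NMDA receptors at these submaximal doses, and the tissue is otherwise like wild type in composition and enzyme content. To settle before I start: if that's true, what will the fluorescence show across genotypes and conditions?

Let's follow the chain from calcium to nNOS to NO to zinc released from protein thiols, and ask whether anything hits a ceiling that would hide a twofold difference. NMDA's half-maximal concentration is roughly tens of micromolar, so at 1 to 3 μM we activate a small fraction of receptors. Calcium should rise modestly from roughly 50 to 100 nM, against half-activation of nNOS at a few hundred nanomolar, which leaves room for doubled entry to make more NO. Diffusion 100 μm to the slice center takes seconds to a few minutes, well within our 30.

Could we exhaust the zinc or fill the dye? Cells hold roughly 100 to 200 μM total zinc, with perhaps several to tens of micromolar on mobilizable thiols. Nanomolar NO releases it inefficiently, so wild type is unlikely to empty that pool. Newport Green has a dissociation constant near 1 μM, whereas free zinc starts below a nanomolar and might reach tens of nanomolar. We are therefore at a few percent occupancy, far from saturation. The real cost is a small signal over background, especially at 1 μM NMDA, which limits sensitivity without reversing the order.

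Could the dye be reporting the extra calcium directly? It is very insensitive to calcium at these levels, and nitro-L-arginine checks this, since it leaves calcium entry largely intact. At 10 μM it is well above its submicromolar inhibition constant, but both it and MK801 act slowly, so we should add them beforehand.

So we expect a larger vehicle-subtracted fluorescence increase in knockouts than in wild types, with 3 μM above 1 μM in both. Wild type may barely leave baseline at 1 μM. MK801 and nitro-L-arginine should each bring both genotypes close to vehicle and largely erase the gap. The ratio need not be two, because the intervening steps are nonlinear.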